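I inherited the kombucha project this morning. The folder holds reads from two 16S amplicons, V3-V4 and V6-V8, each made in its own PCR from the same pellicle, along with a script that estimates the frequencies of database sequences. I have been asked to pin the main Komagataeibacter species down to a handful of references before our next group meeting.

My first instinct is to feed in both amplicons and stop there. However, the script models counts, so a regional PCR surplus or miscalled bases could recruit additional references. One amplicon might resolve this species better.

I'll run each alone as well as together, with settings unchanged. For each output, I'll take all the species' groups, share their frequencies equally among members, and scale the shares, p, to total one. I'll record exp(−Σ p ln p) for all three and treat the least ambiguous list as tentative until I've checked it against both read sets.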